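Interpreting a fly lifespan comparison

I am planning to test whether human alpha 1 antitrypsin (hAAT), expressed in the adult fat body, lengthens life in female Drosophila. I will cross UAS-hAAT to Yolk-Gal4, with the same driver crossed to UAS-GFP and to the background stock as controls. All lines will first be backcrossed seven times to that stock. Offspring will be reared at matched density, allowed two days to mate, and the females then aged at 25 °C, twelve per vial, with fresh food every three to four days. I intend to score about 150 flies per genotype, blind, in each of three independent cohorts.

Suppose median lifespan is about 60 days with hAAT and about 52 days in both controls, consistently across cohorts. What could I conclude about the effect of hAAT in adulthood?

A gain from 52 to 60 days is about 15%. If attributing it to adult hAAT were mistaken despite well-behaved controls, one hidden step could be expression during development. Neither control makes hAAT, so neither would reveal a larval effect that persisted into adulthood.

For that to explain the result, larvae would need to make enough hAAT to alter their physiology lastingly. Yolk-Gal4, however, uses yolk protein regulatory sequences that are active in the adult female fat body, with expression rising after eclosion. Any larval trace would be brief and small beside weeks of strong adult expression. Developmental exposure is therefore an unlikely explanation, and the existing GFP cross offers an easy check for appreciable larval driver activity.

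The other thing these controls cannot see is the UAS-hAAT insertion itself, together with linked DNA that survives backcrossing. Seven backcrosses remove most unlinked differences, and the insertion is heterozygous in the tested flies. It would therefore need a dominant effect, or enough Gal4-independent expression, to add eight days. That is possible but considerably less likely than an effect of the driven protein. Crossing UAS-hAAT to the background stock would address it cheaply.

The reasonable conclusion would be that hAAT expression in the adult fat body extends median lifespan by about 15% in mated females, in this background and on this diet at 25 °C. Agreement between the two controls argues against the gain being due to Gal4 or transgene expression in general. The result would not identify the mechanism, show that ageing itself slows, or locate where this secreted protein acts, but the adult interpretation stands.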